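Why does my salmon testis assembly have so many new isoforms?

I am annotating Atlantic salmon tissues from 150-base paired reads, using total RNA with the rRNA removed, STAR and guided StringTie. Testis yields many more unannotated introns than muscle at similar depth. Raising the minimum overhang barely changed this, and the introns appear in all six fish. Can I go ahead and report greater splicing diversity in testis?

You need one more check, because some of those introns may be made by the aligner. Salmon has a repeat-rich genome, and tissues differ in how much repeat RNA they contain. STAR can improve an imperfect unspliced match by placing half the read in one repeat and half in a similar copy nearby. This can produce long overhangs and canonical motifs in every fish.

What exposes these junctions is resemblance between their ends, together with copy number. Run EASTR per sample before StringTie, or reproduce it yourself.

Start by cutting out 100 bases centered on each of the two splice sites. Compare them in minimap2, setting k-mer length to 3, minimizer window to 2, chaining score to 25, match to 3, mismatch to 4, gap opening to 12/32 and extension to 2/1. If they do not align, the junction passes.

Otherwise, make three 30-base queries: the middle of each aligned segment, and a hybrid of the 15 exonic bases on each side of the junction. Map them end-to-end to the genome with Bowtie2 and count hits.

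If the similarity reaches at least seven bases either side of both sites and the starts differ by under 14, reject the junction when both segments map repeatedly or the hybrid maps contiguously. For other patterns, keep those offset by 43 or more with no hybrid hit, which are probably duplicated exons. Reject the remainder only when both segments hit roughly ten or more places.

Strip out alignments supporting rejected junctions, screen your guide annotation and reassemble. Simply excluding all repeats would discard real splicing.

The support for this screen is mainly agreement with annotation, so verify it in salmon. Removals should be mostly unannotated and score poorly with an independent splice predictor. Reference transcripts should barely decline, but inspect tandem families. Report each tissue's flagged fraction, recount distinct introns and interpret only the excess left over.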